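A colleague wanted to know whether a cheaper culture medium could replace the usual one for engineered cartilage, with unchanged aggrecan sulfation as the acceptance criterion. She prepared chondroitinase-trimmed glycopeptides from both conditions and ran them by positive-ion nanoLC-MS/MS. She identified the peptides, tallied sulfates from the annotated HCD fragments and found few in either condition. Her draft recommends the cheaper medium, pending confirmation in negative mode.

The recommendation is premature, because HCD removes sulfates and can make different samples look alike. New negative-mode runs are probably unnecessary, however, since gentle positive nanospray appears to leave precursors mostly intact.

She should keep her peptide identifications and recount from MS1. Subtracting the peptide, 993.2809 Da and 379.1115 Da for each disaccharide beyond the hexasaccharide from the neutral mass, then dividing by 79.9568, gives each total. She can then compare media at matched peptides and chain lengths.

Evidence on source loss remains thin, so she should first check for lighter precursors exactly coeluting with heavier ones.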